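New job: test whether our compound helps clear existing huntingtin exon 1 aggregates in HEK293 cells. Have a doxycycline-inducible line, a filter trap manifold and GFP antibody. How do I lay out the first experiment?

I would induce, shut off expression, and only then add compound, which helps separate clearance from prevention.

1. Run a pilot to find an induction giving clear aggregates in healthy cells, starting with 1 µg/mL doxycycline for 48 to 72 hours. Use tetracycline-free serum.
2. Induce, wash three times, replate without doxycycline, and allow 24 hours for the mRNA to decline. Harvest time zero.
3. Add vehicle or three nontoxic doses, such as 0.1, 1 and 10 µM, at a matched 0.1% DMSO. Include uninduced cells.
4. Harvest at 24, 48 and 72 hours, collecting floating cells and measuring cell number and viability.
5. Lyse, treat with Benzonase, and keep the insoluble material. Heat in 2% SDS and 50 mM DTT for 5 minutes at 95 °C.
6. Filter three twofold dilutions through 0.2 µm cellulose acetate, wash with 0.1% SDS, and probe for GFP.

Load equal fractions of each well, because with equal protein, cell division alone looks like clearance. Look for signal falling below time zero faster than with vehicle, across three independent inductions.

Spike compound into time zero lysate to check for assay interference, and blot soluble huntingtin to confirm shutoff. If you get a hit, confirm it by counting inclusions, then test the route with bafilomycin A1 or MG132, keeping exposures short.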